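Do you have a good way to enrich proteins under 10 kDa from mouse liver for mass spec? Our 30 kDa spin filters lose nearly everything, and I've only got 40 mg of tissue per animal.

I'd replace the filters with acetonitrile precipitation, which removes most large proteins while leaving many small ones soluble. Filters adsorb small proteins and retain those bound in complexes. Your 40 mg contains roughly 5 to 7 mg of protein, so half is enough for a prep.

1. Pulverize 20 mg frozen, add 200 µL of near-boiling water, and hold at 95 °C for 10 minutes. This stops proteases from flooding the sample with fragments.
2. Cool, bring to 50 mM NaCl and 0.1% TFA, then homogenize and sonicate. Check that the pH is about 2 to 3, adding acid if needed, and save 5% as input.
3. Add 3.2 volumes of acetonitrile containing 0.1% TFA, vortex hard, and shake for an hour at room temperature.
4. Spin at 20,000 g for 20 minutes. Keep the pellet, and concentrate the supernatant almost to dryness in a low-binding tube.
5. Redissolve in 100 mM ammonium bicarbonate, confirm pH 8, reduce with 5 mM DTT, and alkylate with 15 mM iodoacetamide.
6. Digest overnight with trypsin at 1:50, desalt on a C18 tip, and inject about 500 ng.

Try this on spare liver first, comparing input, supernatant and pellet on a silver-stained 16% Tricine gel. Expect the supernatant to hold only a small fraction of the protein. A small protein standard spiked in at extraction lets you track recovery between animals.

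If recovery is poor, try a clarified acid extract on a C8 cartridge, eluting with 75% acetonitrile. It recovers a somewhat different set, so it is also a good use for the remaining tissue. For hydrophobic proteins, lyse in SDS, run 50 to 100 µg on a Tricine gel, and digest the region below 10 kDa.

When searching, allow single-peptide identifications and inspect their spectra, because a two-peptide rule discards many small proteins. Add small ORF sequences to the database if you want unannotated ones.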